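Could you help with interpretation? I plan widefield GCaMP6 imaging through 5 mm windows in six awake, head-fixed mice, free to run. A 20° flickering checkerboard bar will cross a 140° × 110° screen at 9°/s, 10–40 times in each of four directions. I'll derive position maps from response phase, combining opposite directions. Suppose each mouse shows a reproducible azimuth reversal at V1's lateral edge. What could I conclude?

Head fixation leaves the eyes free, so gaze shifts could move your bar on the retina. However, mouse eye movements are typically intermittent and roughly several degrees, small beside your bar and sweep. Uncorrelated shifts blur the average, and a steady offset changes the assigned azimuth without moving the turning point. Creating a reversal would require different distortions in neighbouring cortex, repeated across six mice, which is implausible.

GCaMP6 also delays the response, and half a second would mimic 4.5° of position, but combining opposite directions cancels that shared delay. Blood absorbs both excitation and emitted light, adding a slower signal that is usually smaller and largely follows the same local activity. The window may flatten cortex slightly, and tissue scattering blurs the image. These effects soften the border but should not fold a smooth map back on itself.

You could conclude that you have located V1's lateral functional border, near the representation of the vertical meridian, with a mirrored azimuth map beyond it. That neighbour is principally LM, with AL more anteriorly, and your altitude map will help separate them. Eye tracking would refine absolute visual coordinates, but you don't need it to identify this border.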